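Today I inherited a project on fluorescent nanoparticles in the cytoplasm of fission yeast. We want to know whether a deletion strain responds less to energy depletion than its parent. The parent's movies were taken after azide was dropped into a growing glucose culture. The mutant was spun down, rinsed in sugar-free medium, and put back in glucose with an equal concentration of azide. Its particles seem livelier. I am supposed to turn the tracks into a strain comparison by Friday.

An azide dose does not define the treatment, because delivery changes its effect. In budding yeast, direct addition gives roughly twice the fractional slowing seen after a sugar-free wash, possibly because it acidifies the cytosol more. My livelier mutant could simply be the washed sample. I cannot assume this carries over to fission yeast, so I will check.

I will give both strains azide both ways on the same day, measuring at 30 minutes. The washed route gets five sugar-free washes before glucose with azide. Each strain also needs untreated, starved and washed-then-refed controls at one medium pH.

From minute-long movies with 0.5-second frames, I will take K as the ensemble mean square displacement slope over ten lags. I will compare 1 − K(treated)/K(untreated) between strains only within a delivery route.

Luciferase ATP, calibrated pHluorin and cell volume will show whether the treatments really matched. Before blaming energy loss, I will match pH with sorbate and shrinkage with NaCl. If either reproduces the slowing, ATP loss is unnecessary to explain it.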